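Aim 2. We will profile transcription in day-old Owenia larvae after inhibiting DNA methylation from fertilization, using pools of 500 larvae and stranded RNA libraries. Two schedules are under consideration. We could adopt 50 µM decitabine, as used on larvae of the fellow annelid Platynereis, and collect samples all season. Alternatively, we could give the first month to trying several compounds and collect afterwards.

Review. The first schedule lets kinship vouch for a treatment across a change of both species and stage. Related animals can react very differently to one drug, and tolerance in a larva says little about a zygote. Decitabine more than halves methylation at assayed sites in Platynereis when given after cleavage, although those larvae later die. In Owenia it blocks the very first division, so the collections would yield no larvae.

I support the second schedule, since cytidine analogs cannot be assumed to transfer even between annelids. Compare a zebularine series of 10 to 100 µM with 5 µM GSK-3484862, which is promising in Nematostella but unvalidated in these worms. Sequence methylation in at least three crosses with paired solvent controls. Pick the lowest reliably active dose that preserves the body plan, and budget replicates for its measured effect, which for 50 µM zebularine may be just 4%.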